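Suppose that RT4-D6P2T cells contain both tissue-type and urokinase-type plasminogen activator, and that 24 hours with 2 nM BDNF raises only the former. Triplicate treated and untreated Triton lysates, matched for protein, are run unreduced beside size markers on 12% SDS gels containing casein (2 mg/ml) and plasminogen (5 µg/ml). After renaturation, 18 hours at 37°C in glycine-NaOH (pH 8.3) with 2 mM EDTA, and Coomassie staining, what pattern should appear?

Let's follow what makes a band. Without reduction, both activators keep their disulfides and can refold once the SDS is removed. Each converts nearby plasminogen to plasmin, which digests casein and leaves a clear zone against blue. The tissue-type enzyme is slower without fibrin, but 18 hours of this amplification should reveal it.

Could other lysate proteases clear the casein directly and fool us? They would have to survive SDS, work in our buffer and migrate near an activator. EDTA suppresses metalloproteinases and calpains, while pH 8.3 without reductant is unfavourable for lysosomal cathepsins. Another serine protease remains possible, but it would need substantial activity to rival the plasmin-amplified signal. That is unlikely here, and a parallel gel without plasminogen should be essentially blank at these positions.

So we expect two main clear bands in every lysate lane. The tissue-type band, at roughly 65 to 70 kDa, should be clearer and broader in all three BDNF samples than in the untreated ones. The urokinase band, at roughly 45 to 50 kDa in these rat cells, should look about the same across all six lanes.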